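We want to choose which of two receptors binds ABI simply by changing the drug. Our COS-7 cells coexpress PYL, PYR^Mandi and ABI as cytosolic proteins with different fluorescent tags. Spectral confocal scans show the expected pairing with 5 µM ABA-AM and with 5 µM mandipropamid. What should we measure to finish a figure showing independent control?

Measure the unintended pairs, because successful intended binding does not establish independence. Expect 5 µM ABA-AM to produce weak PYR^Mandi–ABI binding even though PYL is competing. Mandipropamid should leave PYL–ABI undetectable.

1. Analyze both pairs under each drug by raster spectral image correlation spectroscopy, using cells whose three intensities are within threefold.
2. Compute max(Gij/Gi, Gij/Gj), with Gij the cross-correlation amplitude and Gi and Gj the autocorrelation amplitudes. A faint cross-correlation that fits a diffusion model sensibly counts as binding. Score zero when noise prevents a meaningful fit.
3. Subtract the unlinked-fluorophore baseline and normalize to tandem fusions, recording both that day.
4. Most importantly, step ABA-AM down. Near 200 nM, expect less than about a tenth off-target binding while PYL still recruits ABI. Check intended binding too, since it can be roughly half that achieved with mandipropamid.
5. Anchor the receptors to different structures and verify ABI's destination before and after dosing.

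Support for 200 nM is modest and comes from two-color measurements, so let your own titration set the dose in the figure.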